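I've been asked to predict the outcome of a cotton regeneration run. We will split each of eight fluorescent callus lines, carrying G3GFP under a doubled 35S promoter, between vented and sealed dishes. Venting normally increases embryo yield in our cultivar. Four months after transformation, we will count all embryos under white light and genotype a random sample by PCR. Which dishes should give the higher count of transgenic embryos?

The obvious worry is that lines differ in their ability to regenerate, but every line gets both treatments.

What catches my eye is a marker chosen in one cell state and carried into another. Brightness needn't survive that change. For unknown reasons, G3GFP turns pale in cotton embryos, while sfGFP and Clover stay bright with the same vector and promoter. Anyone counting glowing embryos could miss real transformants, and would need a variant validated after differentiation.

That error, though, requires embryo fluorescence to enter the score. We will recognise embryos by shape and the transgene by its DNA, so a pale embryo counts just as a bright one does. I expect the vented dishes to win as usual, and I'll use the G3GFP lines as planned.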